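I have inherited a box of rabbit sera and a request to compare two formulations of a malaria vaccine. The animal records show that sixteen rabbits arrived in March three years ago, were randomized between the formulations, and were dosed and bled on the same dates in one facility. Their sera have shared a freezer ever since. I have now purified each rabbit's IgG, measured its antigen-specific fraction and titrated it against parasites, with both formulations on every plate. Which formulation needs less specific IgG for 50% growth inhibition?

A hasty ranking can mistake a cohort difference for a vaccine difference when the groups were immunized in separate studies. Potency per microgram may then shift two- to threefold, even with the sera assayed side by side, and I would need a fresh comparator. These rabbits, however, were randomized from one delivery and immunized together, so each formulation already has its concurrent comparator. I need no new animals. I will fit each rabbit's EC50, compare the log values, and report the geometric mean ratio with its confidence interval.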